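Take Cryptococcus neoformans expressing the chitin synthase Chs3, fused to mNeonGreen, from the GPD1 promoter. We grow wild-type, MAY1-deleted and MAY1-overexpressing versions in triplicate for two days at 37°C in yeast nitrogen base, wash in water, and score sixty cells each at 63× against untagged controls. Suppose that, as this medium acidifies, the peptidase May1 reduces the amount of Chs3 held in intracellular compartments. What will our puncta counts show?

We should count the most intracellular Chs3 puncta per cell in the MAY1 deletion, fewer in wild type, and the fewest in the overexpressor. The last two may lie close together if native May1 already removes most of the susceptible pool.

May1 is an aspartyl peptidase that works best at low pH, and two days of growth in unbuffered yeast nitrogen base gives it those conditions. As compartments lose Chs3, their fluorescence dims and fewer exceed the background set by our untagged controls. Without May1, more remain bright enough to score.

We might wonder whether GPD1-driven Chs3 backs up in the trafficking pathway and makes puncta of its own. However, all three strains use the same promoter and fusion, so extra production raises a shared baseline. To erase the ranking, it would have to swamp May1's effect even in the overexpressor after two days, which is unlikely. We can therefore read the differences as May1-dependent, comparing mean puncta per cell across the three replicate cultures of each strain.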